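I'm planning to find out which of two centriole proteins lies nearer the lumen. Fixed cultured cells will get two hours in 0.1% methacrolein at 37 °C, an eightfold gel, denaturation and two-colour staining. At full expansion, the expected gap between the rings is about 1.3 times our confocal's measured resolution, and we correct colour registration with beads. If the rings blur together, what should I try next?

**Best answer:** Channel misalignment is the usual suspect, but your bead correction covers that.

I'd look at the preparative reaction that runs for hours with no shorter version beside it. Benefits often peak at moderate exposure, after which unwanted effects take over. In tomato engineered to regenerate on cue, inducer throughout the medium gives many embryos that arrest, possibly from competition or overexpression, whereas a small local dose gives a few that can mature.

Your oversupplied treatment is anchoring. Prolonged methacrolein holds centrioles back, probably by overfixing them, even in a fully swollen gel. That could pull your rings below the resolution limit and make separate proteins seem to coincide.

So cut anchoring to 7–10 minutes at the same concentration and temperature, then promptly wash three times for five minutes in PBS. The window is narrow: diameters drop about 15% by 20 minutes and a third by three hours. Check about 20 end-on tubulin rings against their known native diameter. If their expansion still trails the gel's, compare 3, 7, 10 and 20 minutes before adjusting denaturation.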